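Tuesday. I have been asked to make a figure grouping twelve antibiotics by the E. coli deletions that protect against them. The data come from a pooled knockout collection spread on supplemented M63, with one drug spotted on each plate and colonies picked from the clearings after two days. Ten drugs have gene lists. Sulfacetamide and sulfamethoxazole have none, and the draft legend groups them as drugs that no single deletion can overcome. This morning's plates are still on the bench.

I will recommend returning both sulfonamide sets to 37 °C until day seven and leaving them out of the grouping until then. Mutants that resist this class can grow so slowly under the drug that two days shows nothing, even with a finished lawn. If I enter zeros, the two drugs will cluster because they were both read too soon, and the legend will present that as biology. I could also lose real hits, such as deletions of enzymes that divert folate intermediates.

Could normal growth without drug reassure me? No, because these mutants can grow normally until the drug is present. The other ten lists can stand, since 48 hours generally suffices outside the sulfonamides.

I need parent-only plates of the same age to judge background. If there are none, I will restart both sets with controls. On day seven I will sequence up to about 48 colonies per plate, keep genes found in at least two separate colonies and retest them with the same wait. Any zone still empty gets the label "none detected under these conditions".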